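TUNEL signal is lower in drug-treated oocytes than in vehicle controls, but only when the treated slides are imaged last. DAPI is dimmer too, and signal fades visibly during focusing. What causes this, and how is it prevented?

This is most likely photobleaching, made worse by missing or exhausted antifade. DAPI dims too and you can watch the signal go, so the difference probably reflects imaging order. Slides imaged last also spend longer exposed to room light and drying.

Mount in fresh antifade such as Vectashield or ProLong, seal the coverslips, and keep waiting slides dark at 4 °C. Find and focus in transmitted light, use low excitation power, and capture TUNEL before DAPI with identical settings throughout. If fluorescein still fades, switch to an Alexa Fluor label.

To confirm, image a control slide at the start and end of a session, using previously unexposed oocytes each time. Then repeat with fresh samples, alternating coded treated and control slides, since normalising to DAPI won't rescue the bleached data.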